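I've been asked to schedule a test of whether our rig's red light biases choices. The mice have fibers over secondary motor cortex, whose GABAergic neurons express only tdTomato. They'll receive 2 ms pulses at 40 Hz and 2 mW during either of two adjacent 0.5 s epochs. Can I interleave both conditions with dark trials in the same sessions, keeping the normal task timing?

A fast train ending at an epoch boundary makes me pause, since a suppressed circuit can stay quiet beyond the stimulus and shift the blame onto the wrong epoch. With ChrimsonR in these neurons, 40 Hz could do that, and I'd be looking for the lowest fully silencing rate, starting near 10 Hz.

But that problem requires the light to drive inhibitory cells in the first place. These mice carry a fluorescent marker and no opsin, so there is no opsin-driven inhibition to outlast the train. Any bias from seeing the light is just what I've been asked to detect.

I'll keep 40 Hz and the normal timing, shuffle the three trial types within each session, and compare each light condition with dark trials, mouse by mouse.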